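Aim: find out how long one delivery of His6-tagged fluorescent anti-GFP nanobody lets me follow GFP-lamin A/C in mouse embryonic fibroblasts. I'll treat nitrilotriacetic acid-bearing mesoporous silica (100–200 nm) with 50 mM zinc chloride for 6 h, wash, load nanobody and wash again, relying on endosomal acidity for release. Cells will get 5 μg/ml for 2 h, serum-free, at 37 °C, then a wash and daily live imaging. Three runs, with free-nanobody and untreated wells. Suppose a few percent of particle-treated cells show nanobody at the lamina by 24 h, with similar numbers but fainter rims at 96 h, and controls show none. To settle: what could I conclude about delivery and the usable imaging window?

A misleading imaging window could arise if zinc released from the particles injured the recipient cells, since neither control contains zinc. The 50 mM solution is washed away, however. Even a generous loading of roughly 1 mmol per gram would supply only about 5 μM zinc from 5 μg/ml of particles if all of it dissociated, below the tens of micromolar usually needed for toxicity. Uptake concentrates some locally, but exposure is brief and cells buffer and export zinc. Poisoning is unlikely, particularly as similar numbers of labelled cells remain at 96 hours.

The fading could also be mistaken for failed binding. Dilution by division, degradation and some bleaching are sufficient explanations, and daily snapshots cannot separate them. That limits the interpretation of brightness without undermining detection. Trapped particles would appear as puncta, so they are unlikely to mimic a continuous nuclear rim.

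The result would show that the particles deliver binding-competent nanobody to the cytosol and nucleus in a few percent of cells, with endosomal escape the likely bottleneck. One delivery would allow the lamina to be followed in that minority from 24 hours to at least 96 hours, with declining signal. Later imaging would be needed to find the end of the window.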